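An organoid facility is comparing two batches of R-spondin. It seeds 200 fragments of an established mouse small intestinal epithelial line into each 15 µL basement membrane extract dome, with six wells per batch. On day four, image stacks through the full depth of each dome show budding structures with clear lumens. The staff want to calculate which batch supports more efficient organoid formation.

These counts arise when fragments trapped in the setting gel survive, seal and grow in place. Each fragment either dies or gives rise to roughly one organoid near its starting position.

Let N be the number of fragments plated and p the probability that one forms an organoid. The expected total is Np. If a fraction f of the organoids lies in the imaged region, the expected count is Npf. If D other objects are mistaken for organoids, it becomes C = Npf + D. Thus C/N estimates p when f is close to one and D is close to zero.

Both conditions can fail in adult pheochromocytoma cultures. There, migrating cells can produce organoids outside the dome from about day 14, lowering f, while an internal web later contracts into a dense cluster that adds to D. The evidence is limited, but it justifies scanning and harvesting those wells in their entirety.

Here the material is an established intestinal epithelial line on day four. It grows within the matrix and has no mesenchymal population to form such a web. Dome stacks therefore capture the organoids, and the ordinary calculation applies.

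1. Set one size threshold and one definition of a living organoid for both batches, so that the scoring cannot favour either.
2. Count qualifying structures through each dome, scoring each once even if it appears in several planes. Ignore dark, collapsed debris.
3. Calculate formation efficiency for each well as 100 × C/200 per cent.
4. Average the six wells for each batch, and report the difference with its confidence interval, treating the well as the unit.
5. Repeat with another passage before choosing a batch, because wells from one preparation reflect only technical variation.

The existing images are sufficient for this first comparison.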